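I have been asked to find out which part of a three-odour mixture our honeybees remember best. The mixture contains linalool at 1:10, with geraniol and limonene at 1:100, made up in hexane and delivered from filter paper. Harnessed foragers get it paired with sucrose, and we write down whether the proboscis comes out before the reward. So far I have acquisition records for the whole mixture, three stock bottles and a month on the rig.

My first thought was to offer each compound at its training strength. But a strong puff can probably release extension even when the memory is poor, and a bee cannot score more than yes. All three could look as good as the mixture despite unequal learning. What matters most is adding a shared test level tenfold below my weakest training level, which means 1:1000.

1. I will prepare all three compounds at 1:1000, 1:100 and 1:10, expecting the weakest to be informative.
2. Using separate bees, I will confirm that each can be learnt and discriminated at 1:1000, so that I do not mistake poor detection for poor memory.
3. I will pilot the series on our rig. If everything still matches the mixture, I will dilute further. If all responses collapse, I will try an intermediate level.
4. I will train at least 30 bees per mixture, with three rewarded trials ten minutes apart and another the next morning.
5. Unrewarded tests will run from weakest to strongest, with compounds randomised within each level. Between tests, a mixture trial with 0.5–1 second of feeding should limit extinction without satiation. I will analyse bees that keep answering the mixture and report exclusions.
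6. Other groups will get geraniol dominant, limonene dominant or equal ratios. If concentration drives learning, the advantage should move with the dominant compound.
7. I will run Cochran's Q, then McNemar tests of each stimulus against the mixture. Nine comparisons give a threshold of 0.05/9, or 0.0056. I will show proportions too, since nonsignificance does not prove equal learning.

The evidence for these dilutions is narrow, so I cannot skip the pilot. Ascending tests also mix concentration with extra training, and separating those would take one group per dilution. My ranking will apply only to the mixture tested.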